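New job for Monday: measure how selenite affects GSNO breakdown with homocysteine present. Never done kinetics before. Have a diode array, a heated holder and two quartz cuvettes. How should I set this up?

Follow GSNO loss at 335 nm and compare initial slopes with and without selenite.

1. Warm 100 mM phosphate, pH 7.4, containing 0.1 mM DTPA to 37 °C, and blank on it.
2. Add fresh GSNO to 0.5 mM (absorbance about 0.46) and fresh homocysteine to 2 mM.
3. Record for one minute, add selenite, mix, and save full spectra every 10 seconds for 15 minutes.
4. Try 0, 1, 3 and 10 µM selenite in triplicate, lowering the doses if the reaction is too fast.
5. Fit the first 10% of the fall. Dividing absorbance lost per minute by 0.00092 gives µM per minute in a 1 cm cell.
6. Judge completion from the trace's minimum and loss of the 335 nm band. From about 10 µM selenite, secondary products can raise later readings, mimicking leftover GSNO.

Use the second cuvette for controls omitting homocysteine or GSNO, the latter revealing product absorbance or selenium haze. Close the shutter between readings, because light decomposes GSNO.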